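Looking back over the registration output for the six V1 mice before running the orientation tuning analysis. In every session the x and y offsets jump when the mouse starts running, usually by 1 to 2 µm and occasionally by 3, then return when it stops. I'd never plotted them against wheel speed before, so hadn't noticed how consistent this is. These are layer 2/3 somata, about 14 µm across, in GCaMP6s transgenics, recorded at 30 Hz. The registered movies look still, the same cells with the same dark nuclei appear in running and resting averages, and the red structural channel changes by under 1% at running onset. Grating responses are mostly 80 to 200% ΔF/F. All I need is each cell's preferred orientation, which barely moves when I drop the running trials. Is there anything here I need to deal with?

No, you can go ahead with the tuning analysis. Shifts of 1 to 3 µm at running onset are normal in head-fixed mice, and the offsets follow wheel speed because the registration is tracking and correcting that movement.

The concern would be movement in depth, which x and y registration can't fix, but you've already checked for it. The same cells and dark nuclei appear in both states, and a red channel change below 1% is negligible beside responses of 80 to 200%. Most directly, preferred orientation holds when you drop the running trials.

I'd keep all the trials, since running mainly changes the size of V1 responses and largely preserves preference. Save the offset plot, and give the shift size, red channel result and stationary comparison a sentence in your methods.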